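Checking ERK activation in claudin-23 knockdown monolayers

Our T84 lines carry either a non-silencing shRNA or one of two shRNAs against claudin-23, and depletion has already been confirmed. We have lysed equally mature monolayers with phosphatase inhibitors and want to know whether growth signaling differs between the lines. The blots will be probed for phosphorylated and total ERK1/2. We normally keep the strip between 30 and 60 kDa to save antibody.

1. Divide phospho-ERK by total ERK for each sample, measuring the usual doublet at 42 and 44 kDa. This separates a change in phosphorylation from a change in abundance.
2. Keep the normal strip for these measurements. Whole lanes and identification by knockdown matter when the antibody targets an endogenous claudin, which may stay assembled in SDS and run well above its predicted mass. These antibodies target soluble kinases that denature and run as monomers, whichever claudins the cells contain.
3. Load equal amounts of reduced, heated lysate on a 10% gel, with all three lines together, so that they share transfer conditions.
4. Block with BSA and use primary antibodies from different host species with two fluorescent secondaries. Both signals can then be read without stripping.
5. Subtract background from unsaturated images, because saturation hides differences.
6. Compare the ratios with the non-silencing control across independent cultures. Trust a change shared by both shRNAs, since one alone could have off-target effects.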